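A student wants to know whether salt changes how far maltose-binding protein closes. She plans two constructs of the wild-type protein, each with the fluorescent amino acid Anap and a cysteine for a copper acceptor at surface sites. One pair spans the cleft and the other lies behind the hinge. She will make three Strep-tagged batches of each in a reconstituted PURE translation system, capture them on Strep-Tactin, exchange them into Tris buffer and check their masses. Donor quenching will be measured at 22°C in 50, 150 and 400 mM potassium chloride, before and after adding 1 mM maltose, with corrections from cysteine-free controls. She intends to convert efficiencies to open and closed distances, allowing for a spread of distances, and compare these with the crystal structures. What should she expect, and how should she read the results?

Maltose should move the two pairs in opposite directions. The cleft pair should draw together and quench more strongly, while the pair behind the hinge should separate and quench less. Changes of several ångströms are plausible, depending on the sites. Salt will probably alter the endpoints only slightly, since the closed structure is largely set by contacts with the sugar, though that is a less certain prediction.

A salt effect on affinity could mimic incomplete closure, but 1 mM maltose is roughly a thousand times the usual dissociation constant, so the protein should remain saturated. Sugar carried through purification could make the open state look partly closed, but a defined translation system and Strep-Tactin capture offer no obvious source. Truncated products or failed Anap incorporation should show up in the mass checks.

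Anap responds to its surroundings, so salt or maltose could change its brightness without any change in distance. The cysteine-free controls account for that, along with nonspecific quenching by copper. A large change in donor quantum yield would also shift the Förster distance, but its sixth-root dependence makes modest changes unimportant. Incomplete acceptor attachment would make distances look too long, although it should affect all salt conditions similarly within a labelled batch and so threatens absolute values more than the comparison.

Differences of an ångström or two from the crystal structures would be unremarkable, given the probes' size and flexibility. Steady-state quenching also cannot separate a shift in mean distance from a change in spread or state populations, so the distances depend on the assumed distribution.

She should proceed as planned. Reduced closure would appear as a longer maltose-bound cleft distance together with a shorter hinge distance, reproduced across batches. A shift in only one pair would more likely be a local probe effect, and stable distances in both would mean that closure is unchanged within her precision.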